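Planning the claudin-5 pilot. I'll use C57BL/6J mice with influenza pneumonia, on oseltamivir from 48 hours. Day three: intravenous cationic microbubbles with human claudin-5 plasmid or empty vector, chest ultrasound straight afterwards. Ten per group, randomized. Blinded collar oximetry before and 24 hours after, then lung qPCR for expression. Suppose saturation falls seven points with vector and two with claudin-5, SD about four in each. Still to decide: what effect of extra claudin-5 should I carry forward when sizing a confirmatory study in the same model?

The observed benefit is five saturation points. With an SD of four for the changes and ten mice per group, its standard error is about 1.8, giving a 95% interval of roughly one to nine points. Whether it belongs to claudin-5 depends on what else differs between the arms.

The delivery materials are not inert. Cationic lipid can activate complement, plasmid CpG motifs and residual endotoxin can inflame lung, and cavitation can increase leak. Both arms receive these, however, along with oseltamivir, injection fluid and any anaesthetic. To manufacture five points, one plasmid preparation would have to be substantially more inflammatory, which is unlikely with the same backbone and comparable purification. Shared delivery injury could affect the net benefit over no treatment, but leaves the comparison with vector valid.

The measurements have side effects too. Dark fur weakens the collar signal, handling alters breathing, and anaesthetic cooling reduces perfusion. With randomization and blinded readings, these mainly add scatter already included in the SD. Residual plasmid can masquerade as transcript in lung qPCR, so DNase treatment and a no-reverse-transcriptase control are needed, but this cannot alter the saturation result.

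The material concern is imprecision. Required numbers scale with the inverse square of the effect, and pilots pursued because they look promising tend to overestimate it. About 12 mice per group would give at least 80% power for five points, but only around 40% if the truth were three.

The best estimate to carry forward is therefore a five-point smaller fall at 24 hours with claudin-5 than with empty vector, on top of oseltamivir. For sizing, a prudent discount is to about three points, provided that remains biologically worthwhile. With an SD of four and two-sided 5% testing, this requires roughly 29 mice per group for 80% power, or 39 for 90%, before losses.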